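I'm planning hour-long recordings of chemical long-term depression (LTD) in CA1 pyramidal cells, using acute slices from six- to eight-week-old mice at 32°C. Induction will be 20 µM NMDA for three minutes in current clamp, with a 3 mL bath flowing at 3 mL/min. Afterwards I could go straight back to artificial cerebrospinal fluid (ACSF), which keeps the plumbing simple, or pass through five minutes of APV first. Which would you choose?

The choice turns on whether withdrawing a stimulus is enough to stop its effect. It may not be when clearance is slow and the effect increases the cell's sensitivity, because progressively less drug is then needed to maintain it.

Your bath will take about three minutes to exchange by 95%, as long again as the application. During that time, depolarized cells probably continue to admit current through NMDA receptors that magnesium no longer blocks. The simpler plumbing could cost you recordings and skew the remainder toward resistant cells. An antagonist can interrupt the current without waiting for the NMDA to leave.

Take the second route. At this age, washout alone leaves some neurons depolarized for good, even after so modest a dose, although how often is unknown. Use 100 µM APV for the full five minutes, and prepare your ACSF with 1.3 mM magnesium and 1 mM ascorbate, both reported to help cell health. Prime the APV line and match the delays so that it takes over exactly as NMDA delivery finishes. Timed that way it permits LTD, whereas APV present throughout induction prevents it. If depression is missing in your pilot, look for early arrival or carryover.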